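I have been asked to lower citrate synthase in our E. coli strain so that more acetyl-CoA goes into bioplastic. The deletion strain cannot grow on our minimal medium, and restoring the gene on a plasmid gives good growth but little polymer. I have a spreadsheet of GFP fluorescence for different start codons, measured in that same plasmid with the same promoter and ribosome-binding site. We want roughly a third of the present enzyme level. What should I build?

A start codon's measured strength depends on the gene that follows it. Even with identical upstream DNA, values can shift severalfold and swap order, common starts included, so my spreadsheet cannot identify a third for citrate synthase.

I'll order primers with N at all three start positions of the gene itself, transform the deletion strain, and compare polymer and growth with the unmodified construct. About 100 colonies give me a 99% chance of a hit if three of the 64 codons would do. Then I'll sequence, rebuild and retest the best producers.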